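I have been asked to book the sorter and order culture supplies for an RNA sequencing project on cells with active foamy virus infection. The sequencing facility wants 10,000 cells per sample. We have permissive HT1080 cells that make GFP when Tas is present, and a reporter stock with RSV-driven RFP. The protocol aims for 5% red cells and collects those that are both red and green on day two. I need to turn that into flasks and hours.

Ordinarily I would assume that half the red cells turn green, but that could leave me fivefold short. RSV also marks silent or defective genomes, and I could count on high overlap only with Tas-linked RFP. I will budget for a green share of 0.1, so I need 10,000/(0.05 × 0.1), or two million cells per sample, before sorting losses. The evidence for that tenth is limited, so I will measure both fractions in a small low-multiplicity run and recalculate for each condition before I book.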